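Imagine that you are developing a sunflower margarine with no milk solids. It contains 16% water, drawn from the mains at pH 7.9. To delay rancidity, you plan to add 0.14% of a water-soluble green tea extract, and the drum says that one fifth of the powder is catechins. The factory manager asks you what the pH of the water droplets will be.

Most people would look up the catechin pKa, about 8, and answer six or seven. But what is the other four fifths of that powder? It may include acid added to preserve the catechins, enough to overwhelm mains water. So consider the entire product. Divide 1.4 grams per kilogram by 0.16, and you have nearly 9 grams per litre. Tell the manager to expect the low fours, at least two units below where many would guess. That figure comes from just one brand, so dissolve your powder in factory water at that strength and measure it.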